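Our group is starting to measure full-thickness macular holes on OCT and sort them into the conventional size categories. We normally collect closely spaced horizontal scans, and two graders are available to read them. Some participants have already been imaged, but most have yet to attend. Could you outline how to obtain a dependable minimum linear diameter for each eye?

Your most valuable change is to sample more directions. You are looking for the tightest point through the depth of the hole, along the meridian where it opens widest. In about three cases out of four, that meridian is away from horizontal. Close line spacing helps you hit the center, but neither extra lines nor a second grader will recover the long axis.

For future participants, manually center about 24 radial sections on the hole, steady fixation through the fellow eye, and retake anything decentered. View the sections at 1:1 µm and choose the widest. Place calipers across its narrowest gap, parallel to the pigment epithelium and away from any operculum. Classify that value at 250 and 400 µm.

For completed visits, report the horizontal value with its scan mode, and flag holes just beneath a cutoff as possibly larger. Standard rasters underestimate by around 50 µm, but your dense volumes probably lose less. That amount is poorly established, so scan some eyes both ways and average the radial-minus-horizontal differences before applying any correction.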